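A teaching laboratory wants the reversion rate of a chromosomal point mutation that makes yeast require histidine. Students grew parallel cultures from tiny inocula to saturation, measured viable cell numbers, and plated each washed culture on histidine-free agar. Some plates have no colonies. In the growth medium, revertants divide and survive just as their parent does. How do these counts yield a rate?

Saturation is troublesome with Ty1his3AI, where apparent rates can drop severalfold and regrowth depletes His+ cells, so that assay needs direct mid-exponential plating after matched doublings. These cells instead carry point reversions with no growth or survival disadvantage, and the ordinary derivation holds.

Reaching N cells takes approximately N divisions. With reversion probability μ per division, events per culture follow a Poisson distribution with mean μN. The fraction of cultures without revertants is therefore P0 = exp(−μN). Use the saturated cultures as they are, and calculate μ = −ln(P0)/N.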